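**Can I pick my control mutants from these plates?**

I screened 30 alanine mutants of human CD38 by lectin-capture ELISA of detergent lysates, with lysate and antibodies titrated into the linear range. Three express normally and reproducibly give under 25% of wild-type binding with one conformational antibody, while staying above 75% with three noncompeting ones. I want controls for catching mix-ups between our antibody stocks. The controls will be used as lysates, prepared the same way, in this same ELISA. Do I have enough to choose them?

Your controls will be used in the very format in which you screened them, so yes, you can choose them now.

Lysate results need confirmation on cells when someone uses them to claim that a membrane protein's fold tolerates substitution. A mutant can bind well after detergent extraction and lectin capture yet bind poorly when it is membrane-associated. Your application involves no such change of presentation. You need to know how the solubilized, captured protein binds each antibody, and you have measured exactly that. Flow cytometry would not alter the choice.

Rank the three by percent binding, calculated as 100 × (mutant − mock)/(wild type − mock). Take the one with the widest reproducible gap between the affected antibody and the other three, and keep another as a backup. Run it beside wild-type and mock lysates on each plate at your established dilutions. It will distinguish that antibody from the others, although it cannot tell those three apart. In your records, describe it as selectively losing binding after solubilization and lectin capture.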